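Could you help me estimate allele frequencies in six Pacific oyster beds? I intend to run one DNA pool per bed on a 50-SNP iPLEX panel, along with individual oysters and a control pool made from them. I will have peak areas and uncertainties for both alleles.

A quick ratio of raw areas could report an allele that a bed lacks. In Black Tiger shrimp, subtracting peak uncertainties can markedly tighten homozygote clusters, yet their means can remain far from 0 and 1.

For oysters, calculate p = atan2(B, A)/(π/2) in radians twice, using raw areas and then areas minus their uncertainties, with negatives zeroed. Calibrate each version by interpolating the individuals' AA, AB and BB means onto 0, 0.5 and 1, clamping beyond them. Keep subtraction where separation improves and control pool error does not rise. Elsewhere, use the calibrated raw version.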